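On an exon array, splicing is scored by subtracting a gene's log change from that of each exon. If genes are summarised with IterPLIER and exons with PLIER, gene changes come out larger, probably because bright probes are favoured. Ordinary exons in rising genes then look skipped. Any correction misleads when it removes a change that the measurement never fully contained.

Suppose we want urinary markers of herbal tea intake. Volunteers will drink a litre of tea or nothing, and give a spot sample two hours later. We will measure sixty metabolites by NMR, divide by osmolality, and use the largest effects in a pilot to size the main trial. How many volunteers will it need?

The calculation rests on a correction that differs between arms, and presumes that every signal shares in that difference. Osmolality corresponds to the gene, and each metabolite to an exon. If tea lowers osmolality from 750 to 150 mOsm/kg, an unchanging signal appears to rise fivefold. Such artefacts could head the list, giving a trial too small for the real markers. More volunteers would only make the artefacts more significant.

Before choosing a number, establish that each candidate is quantifiable in dilute urine and that its raw concentration follows osmolality. Inspect peak fits in the weakest pilot samples, and count values below the quantification limit in each arm. Exclude broadly unreliable metabolites, and treat nondetects as censored. Plot concentration against osmolality on log axes within each arm, since a true tea marker can flatten the pooled slope. Divide those with slopes near one, examine flat ones separately without division, and size the trial from the candidates that pass.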